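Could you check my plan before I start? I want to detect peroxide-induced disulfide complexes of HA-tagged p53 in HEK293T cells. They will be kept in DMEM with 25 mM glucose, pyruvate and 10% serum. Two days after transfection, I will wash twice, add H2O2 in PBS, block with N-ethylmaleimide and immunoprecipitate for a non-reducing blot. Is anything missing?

Most people would worry about pyruvate or serum consuming the peroxide, but your washes and PBS deal with that. What remains is the state that the cells acquire beforehand, which can change what a fixed dose does. Azide, for example, slows particles in yeast much less if the cells have first had a sugar-free wash.

For you, the important prelude is growth in 25 mM glucose, and here washing doesn't undo it. Expect almost no complexes, probably because well-supplied reducing systems remove them, and so a false negative.

Move the cells to 5.6 mM glucose DMEM in advance, and add the peroxide in low-glucose medium too. The lead time isn't established, so compare overnight with several days. Keep high-glucose dishes in parallel, leave one dish untreated in each medium, and use 200 µM diamide for 15 minutes as your positive control.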